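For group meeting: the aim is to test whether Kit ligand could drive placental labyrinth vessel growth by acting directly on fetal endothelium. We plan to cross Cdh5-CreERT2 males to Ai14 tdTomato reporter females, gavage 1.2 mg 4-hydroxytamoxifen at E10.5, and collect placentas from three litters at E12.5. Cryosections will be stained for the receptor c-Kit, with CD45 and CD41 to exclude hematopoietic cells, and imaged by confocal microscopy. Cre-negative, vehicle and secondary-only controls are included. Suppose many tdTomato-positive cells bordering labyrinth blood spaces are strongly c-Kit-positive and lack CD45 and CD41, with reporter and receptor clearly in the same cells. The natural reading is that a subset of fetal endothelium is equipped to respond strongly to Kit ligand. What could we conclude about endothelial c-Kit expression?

Let's start with what could make a cell red. Cre comes from the father, so maternal cells can't recombine the reporter. Labelled endothelium can produce c-Kit-positive blood progenitors, but CD45 and CD41 should exclude most of those. Your controls cover background and leakiness, and we're supposing both signals really are in the same cell.

That leaves a conceptus-derived cell that expressed the driver around E10.5 and now borders a blood space. In most organs, I'd happily call that endothelium. But the labyrinth has two kinds of blood space: fetal capillaries lined by endothelium, and maternal sinusoids lined by trophoblast. Trophoblast inherits the paternal transgene too.

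Could it switch that transgene on? Trophoblast that lines maternal blood channels can adopt endothelial features, including VE-cadherin expression. I don't know whether your driver labels labyrinth trophoblast at this dose, but nothing here excludes it. And trophoblast can express c-Kit, while lacking CD45 and CD41. So it could give exactly your result, with every control looking clean, because the recombination would be real and tamoxifen-dependent. The strongly stained subset might then be a different cell type, which would point towards Kit ligand affecting vessels indirectly.

Position alone won't reliably settle it, since the two linings lie only micrometres apart. Nucleated fetal red cells help identify a lumen, but you need the identity of the stained cell itself.

As planned, then, you could conclude that some Cdh5-lineage cells express c-Kit, but not yet that they are endothelial. I'd keep the cross and co-stain spare sections for c-Kit with nuclear ERG for endothelium and pan-cytokeratin for trophoblast. If the bright, red cells are ERG-positive and keratin-negative, you can report endothelial c-Kit expression, with responsiveness to the ligand still to be tested.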